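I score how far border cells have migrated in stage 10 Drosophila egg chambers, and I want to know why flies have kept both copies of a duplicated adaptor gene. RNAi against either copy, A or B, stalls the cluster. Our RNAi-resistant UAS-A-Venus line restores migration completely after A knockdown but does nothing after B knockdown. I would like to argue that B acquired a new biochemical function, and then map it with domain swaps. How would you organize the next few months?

Start by making an untagged A line, because the difference you plan to map may come from Venus. A fusion can keep enough activity or partner binding to rescue its own knockdown completely while falling short in its paralog's place. Your successful control cannot exclude that.

1. Insert RNAi-resistant, untagged A and B at the same landing site as A-Venus, with a separately expressed fluorescent marker.
2. Cross each RNAi line to marker alone, A, B and A-Venus, keeping the number of UAS transgenes equal.
3. Check protein amounts by immunoblot, since a shared landing site does not guarantee equal doses.
4. Score migration against both unrescued and normal egg chambers, judging each direction and any other phenotype independently.

Should untagged A rescue B knockdown, it can substitute at that level, and the swaps lose their rationale. Begin mapping if B rescues while untagged A, adequately expressed and able to rescue itself, still fails. Evidence for this tag problem is limited and comes from cultured cells, so let these crosses decide whether it affects your flies.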